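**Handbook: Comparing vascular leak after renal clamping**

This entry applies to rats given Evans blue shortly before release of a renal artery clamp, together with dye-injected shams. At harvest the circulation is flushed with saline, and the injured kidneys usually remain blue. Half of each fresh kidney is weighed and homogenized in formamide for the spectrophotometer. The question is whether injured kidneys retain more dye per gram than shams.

Leaked dye can go unseen in thin paraffin sections under brightfield, where mapping requires albumin immunostaining. Here it is extracted from fresh tissue, so measure it as usual.

1. Incubate all homogenates identically and centrifuge them, because uneven extraction and turbidity distort readings.
2. Read absorbance at 620 nm against standards in formamide to obtain concentration.
3. Multiply by extract volume and divide by tissue weight, so that different samples are comparable.
4. Compare with shams and note flush quality, since trapped blood also contributes dye.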